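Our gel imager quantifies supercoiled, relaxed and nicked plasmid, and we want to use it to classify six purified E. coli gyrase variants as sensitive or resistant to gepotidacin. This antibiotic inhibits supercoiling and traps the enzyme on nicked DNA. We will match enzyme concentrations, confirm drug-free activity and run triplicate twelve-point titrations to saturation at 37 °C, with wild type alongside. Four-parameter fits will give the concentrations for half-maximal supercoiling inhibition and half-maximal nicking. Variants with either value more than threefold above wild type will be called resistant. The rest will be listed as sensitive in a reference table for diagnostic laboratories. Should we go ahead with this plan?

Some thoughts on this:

Unequal enzyme activity could shift the apparent potency, but matched concentrations, drug-free checks and a parallel wild type deal reasonably with that. Noise is also unlikely to decide many calls. If individual midpoints vary by about 30 percent, the ratio of two triplicate means varies by roughly 25 percent, far short of threefold.

What the midpoint leaves out is more troubling. Half-maximal nicking is defined against each enzyme's own maximum. Imagine wild type nicking 40 percent of the plasmid at saturation and a variant nicking 4 percent, both reaching half of that at the same concentration. Their ratio is one, although the variant makes a tenth as many lesions. This can happen if a mutation preserves drug binding but makes the cleaved state less favourable. Supercoiling inhibition need not expose it, since bound drug can stall the enzyme without holding the DNA broken. Because trapped cleavage complexes contribute to killing, our rule could call a protective variant sensitive. The fits already estimate the plateaus, so we would be discarding information we had collected.

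Then we have to get from enzyme to bacterium. Gepotidacin inhibits both gyrase and topoisomerase IV in E. coli, with fairly balanced activity. If gyrase alone escapes, the second target can still kill the cell, so even a large biochemical shift may barely move the minimum inhibitory concentration. The same variant could matter greatly in an isolate with altered topoisomerase IV or increased efflux. A diagnostic laboratory would read our labels as predictions about treatment, which purified gyrase cannot supply.

We should run the titrations but change the classification before issuing the table. I am confident that the rule risks mislabelling variants, though these six may not all be affected. We should compare background-corrected maximal nicking and residual supercoiling alongside the midpoints, counting a clearly altered plateau as an altered drug response. We should also label the results as biochemical, reserving sensitive and resistant for susceptibility measurements on existing isolates carrying those variants.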